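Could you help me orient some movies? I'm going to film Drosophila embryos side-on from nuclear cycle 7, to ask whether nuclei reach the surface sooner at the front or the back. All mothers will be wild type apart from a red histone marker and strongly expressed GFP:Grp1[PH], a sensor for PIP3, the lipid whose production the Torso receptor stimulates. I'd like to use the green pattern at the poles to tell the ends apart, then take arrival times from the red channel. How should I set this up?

Most people would start by turning each movie so that the solid bright pole faces left, and here that is right. Before nuclei surface, wild-type Drosophila embryos with this sensor are bright at the anterior and around a dim gap at the posterior.

Trouble comes when that brightness is read as Torso activity. With strong expression, early fly embryos keep signal at both poles even without maternal Torso, although the normal pattern is lost. You are using the pattern only as a landmark in wild type. It marks the same ends whether it comes from PIP3, another lipid or extra membrane, so you can proceed directly.

1. Remove the chorions, mount the embryos on their sides, and hold the temperature constant between sessions.
2. Record both channels with both ends in view. Center the stacks on the midplane, keep a fixed frame interval, and continue through cycle 10.
3. Choose a green frame from before any nuclei reach the surface. Label the continuously bright end as anterior and the end with the dim gap as posterior.
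4. Rotate the movie to put the anterior on the left, applying the same rotation to both channels and every frame.
5. Draw a region at each end, covering the same fraction of egg length. Define arrival as a nucleus coming within a fixed distance of the surface, and use that distance throughout.
6. In the red channel, note the first frame that meets this definition in each region, and convert it to time.
7. Subtract the posterior arrival time from the anterior arrival time for each embryo. A positive value means that nuclei reached the back first.

Treat each embryo as one observation, and report the mean difference with its confidence interval. Go ahead and film with the stock you have.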